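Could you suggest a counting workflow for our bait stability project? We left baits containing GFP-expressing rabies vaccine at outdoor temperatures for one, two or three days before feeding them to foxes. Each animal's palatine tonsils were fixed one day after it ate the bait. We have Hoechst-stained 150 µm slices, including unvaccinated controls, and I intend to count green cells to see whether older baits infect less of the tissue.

Your proposed readout suits this design. I would change it if the virus had spent two or more days in the animals. By then, fox tonsils can contain cells with abundant nucleoprotein and no visible GFP, and infection has to be scored by nucleoprotein staining to avoid a false decline. Your three days describe the age of the bait. Every infection is one day old, a stage when the two markers coincide, so go ahead with GFP.

1. Select slices at regular intervals through each tonsil, making sure that the surface epithelium is intact.
2. Code the slides so that the scorer cannot tell which bait was used.
3. Tile the slices and collect Hoechst and GFP stacks with fixed settings.
4. Use the unvaccinated tissue to establish background, and count nucleated cells brighter than that cutoff.
5. Divide each fox's total by its full surveyed volume, including stretches where you found nothing.

Finally, plot those densities against bait age, treating the animal as the replicate. Foci are scattered, so spread your imaging across the tonsil.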